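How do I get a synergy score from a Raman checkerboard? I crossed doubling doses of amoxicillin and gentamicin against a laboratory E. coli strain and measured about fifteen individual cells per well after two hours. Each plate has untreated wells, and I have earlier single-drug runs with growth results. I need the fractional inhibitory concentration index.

Your index depends on borderline wells, exactly where cells can shift in opposing spectral directions or remain unchanged. Well averages cancel those shifts, and linear classifiers cannot capture both, so your endpoints could land too high.

Subtract the plate's untreated mean from each cell. Train a radial-kernel SVM on similarly centred untreated and inhibited cells, then mark a well inhibited when most of its cells classify as affected. Along that boundary, calculate A/MIC(A) + B/MIC(B), where A and B are the well's doses. Mixtures are unvalidated, so verify the boundary by growth.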